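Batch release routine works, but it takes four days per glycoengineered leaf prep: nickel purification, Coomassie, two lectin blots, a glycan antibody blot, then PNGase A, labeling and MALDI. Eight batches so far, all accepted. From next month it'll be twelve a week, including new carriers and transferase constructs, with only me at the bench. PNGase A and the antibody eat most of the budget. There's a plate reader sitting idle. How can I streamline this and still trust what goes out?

I'd release repeat batches on a gel and a lectin plate assay, and reserve the full workup for new carriers, new constructs and odd results. Eight accepted batches give you a baseline, but you still need to show that the shortcut catches a bad one.

- Purify in parallel on day one, using nickel spin or gravity columns. Run one Coomassie and measure protein after desalting.
- Run the plate on day two. Coat overnight with three or four dilutions in duplicate, starting around 5 µg/ml. Probe with biotinylated versions of your two lectins at about 1 to 2 µg/ml, then streptavidin-HRP and TMB. Use a carbohydrate-free blocker, since milk binds many lectins.
- Normalize to parallel anti-His wells within the linear range. Include an accepted batch and the unmodified version of the same carrier on every plate, from single-use frozen aliquots.
- Keep the antibody wherever the lectins can't distinguish product from precursor or side product. If you make LDN-F, for example, lost soybean agglutinin binding can mean that GalNAc is either masked by fucose or missing. A few 50 µl wells use far less antibody than a blot, especially after titration.
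- Run MALDI once a week, covering the first three batches of each new combination, anything borderline and about one in five routine batches. Hold new and borderline batches until their spectra pass, and test a scaled-down PNGase A digest on your reference.

Before next month, run whatever remains of the eight batches alongside deliberate failures: a prep missing a transferase, and good material mixed with 25, 50 and 75% unmodified carrier. Set provisional limits from those. If the plate can't flag a mixture you would reject, that product still needs MALDI. Dirty preps still need a blot, because plates also count glycans on host proteins.

If most weeks turn out to be new constructs, try tryptic glycopeptide MS, which avoids PNGase A but needs setting up for each carrier. PNGase F is a cheaper substitute only when core α1,3-fucose is absent, as it silently misses those glycans.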